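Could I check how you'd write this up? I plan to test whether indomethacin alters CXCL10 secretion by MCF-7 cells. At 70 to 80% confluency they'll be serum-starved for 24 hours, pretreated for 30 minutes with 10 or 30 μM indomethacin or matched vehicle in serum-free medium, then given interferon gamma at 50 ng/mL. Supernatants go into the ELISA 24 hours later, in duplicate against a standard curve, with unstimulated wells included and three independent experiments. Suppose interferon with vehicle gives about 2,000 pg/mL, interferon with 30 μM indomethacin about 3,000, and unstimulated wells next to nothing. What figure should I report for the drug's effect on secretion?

The ELISA measures what has accumulated per well, so my first thought is whether the drug could change the number of cells contributing. To explain 3,000 against 2,000 pg/mL, treated wells would need roughly 50% more cells, averaged over the collection period. These cultures start at 70 to 80% confluency, are serum-starved and see the drug for only a day, so that much extra growth is implausible. If indomethacin slowed growth or killed some cells, it would lower the signal. Leakage from dying cells wouldn't supply the difference either, because CXCL10 is secreted as it is made, with little held in store. Cell number doesn't explain your increase.

I'd report that 30 μM indomethacin raised interferon gamma-induced CXCL10 secretion about 1.5-fold, or 50%, over matched vehicle, from about 2,000 to 3,000 pg/mL at 24 hours. The unstimulated background is too small to alter that. Average the duplicates, calculate the ratio within each experiment, and give the geometric mean and its confidence interval for n = 3, with the 10 μM result alongside.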